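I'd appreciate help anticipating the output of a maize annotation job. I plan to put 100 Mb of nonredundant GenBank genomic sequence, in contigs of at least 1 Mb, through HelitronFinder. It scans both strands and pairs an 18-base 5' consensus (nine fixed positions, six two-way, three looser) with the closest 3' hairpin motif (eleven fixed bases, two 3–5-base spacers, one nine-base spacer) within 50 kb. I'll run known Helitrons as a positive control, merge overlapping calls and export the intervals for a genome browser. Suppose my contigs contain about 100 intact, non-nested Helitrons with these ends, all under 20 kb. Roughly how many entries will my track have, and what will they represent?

HelitronFinder was developed on maize Helitrons. It relies on conserved ends, contigs long enough to contain both, and motifs that are rare relative to the pairing window. Maize sequence in megabase contigs, with elements carrying these ends, meets the first two conditions. The third needs arithmetic, because short, degenerate motifs could pair by chance.

Assuming equal base frequencies, nine fixed and six two-way positions match about once in 17 million sites, and the looser positions make this up to a few times rarer. Both strands provide 200 million sites, giving roughly 5 to 12 chance 5' matches. The 3' motif has eleven fixed bases and nine spacer combinations, so it matches about once per 470 kb of each strand. A chance 5' match therefore has roughly a 10% probability of finding a partner within 50 kb, or somewhat more once real 3' ends are counted. That yields about one or two false calls. Base composition could shift this severalfold, but rivaling the real elements would take an increase of fiftyfold or more.

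A chance 3' motif could also fall inside a real element and end the call early. The probability is roughly 2% for a 10 kb element and 4% at 20 kb, and it alters a boundary without adding an entry.

Finally, truncated Helitrons could supply orphan 5' ends. These must still match the consensus and find a correctly oriented partner, so it would take hundreds of them to add tens of calls. A modest addition is more likely.

The track should contain roughly 100 entries, perhaps slightly more, and the great majority will be the real, intact Helitrons with correct ends. A few may be shortened or spurious, and calls well above 20 kb deserve the first inspection.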